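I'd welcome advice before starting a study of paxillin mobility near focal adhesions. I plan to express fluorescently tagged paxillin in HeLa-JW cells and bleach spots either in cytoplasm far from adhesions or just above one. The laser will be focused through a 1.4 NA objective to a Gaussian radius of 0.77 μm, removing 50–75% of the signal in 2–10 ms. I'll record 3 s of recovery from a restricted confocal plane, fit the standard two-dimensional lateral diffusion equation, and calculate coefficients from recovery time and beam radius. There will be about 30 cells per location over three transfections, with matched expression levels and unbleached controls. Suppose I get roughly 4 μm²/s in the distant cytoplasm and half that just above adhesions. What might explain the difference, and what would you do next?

The equation you plan to use was developed for membranes, where molecules cannot arrive from above or below, so it is worth asking whether cytoplasm can meet that condition. It can if the bleach is nearly uniform through the cell's depth, leaving no vertical gradient to drive recovery. Your 0.77 μm radius is much wider than the objective's diffraction limit, and a Gaussian beam of that width stays narrow for roughly 4–5 μm either side of focus. Spread HeLa cytoplasm away from the nucleus is typically only 1–3 μm thick. You are therefore bleaching approximately a column, which refills from the sides even if you observe only one plane. Axial recovery is very unlikely to create a twofold difference.

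The method also assumes an instantaneous bleach. Your coefficients imply recovery times, w²/4D, of about 37 and 74 ms. A 10 ms pulse allows some movement during bleaching, but this would modestly underestimate the faster coefficient and tend to shrink the difference. Use the shorter pulses and sample every few milliseconds.

Finally, the spot above an adhesion will probably include some bound paxillin. If that exchanges over many seconds, it should appear as a plateau or slow drift, separable from the fast recovery. Leave the mobile fraction free and check that fitting only the first half-second gives a similar coefficient.

I would read your result as a real local slowing, most likely from brief, repeated binding to partners concentrated around the adhesion. With rapid binding, the effective coefficient is the free one multiplied by the unbound fraction, so halving it suggests that about half the mobile paxillin is transiently held. Crowding is the main alternative. Next, measure an inert fluorescent protein of similar size at both locations, along with a paxillin LIM-domain mutant that targets adhesions poorly. Binding predicts little slowing of either, while crowding should slow both. A second beam size would then show whether recovery time scales with spot area, as effective diffusion requires.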